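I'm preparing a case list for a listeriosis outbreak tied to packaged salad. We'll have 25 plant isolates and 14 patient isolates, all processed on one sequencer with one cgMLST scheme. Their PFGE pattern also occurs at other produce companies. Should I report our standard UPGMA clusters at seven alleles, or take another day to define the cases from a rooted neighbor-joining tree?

People often worry about comparability between laboratories, but your single workflow takes care of that.

Consider instead that you're drawing a boundary inside a family that extends beyond your source. Only a few inherited changes may mark that boundary, and each sample's private changes can outnumber them. Total differences then say little about which side it belongs on.

A patient infected by another company's produce could be nearer to your plant isolates than some of those are to one another. Both the cutoff and UPGMA could add that patient to the salad outbreak, hiding the other source.

Take the extra day, because neighbor joining tolerates unequal branch lengths and can keep such an isolate out. Use summary (combined) or assembly-based calls, include known unrelated isolates of that pattern, and root on the same sequence type with a different pattern. List patients provisionally if they fall in the clade containing plant isolates and linked cases. Then confirm with whole-genome MLST or SNPs, including the closest matches, and check exposures before finalising the list.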